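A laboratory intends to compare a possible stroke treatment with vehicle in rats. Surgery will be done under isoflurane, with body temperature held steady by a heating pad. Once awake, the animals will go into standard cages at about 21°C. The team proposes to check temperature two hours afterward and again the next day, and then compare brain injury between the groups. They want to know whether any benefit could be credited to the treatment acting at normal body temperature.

**1. If both groups read 37°C at two hours, what might the team still have missed?**

They might have missed the coldest part of recovery. Despite warming during surgery, rats can cool by 2–3°C within about an hour of waking in unheated cages, and vehicle animals are not spared. Temperature regulation probably remains impaired after anesthesia, though surgery or injection may contribute. Since cooling protects the brain, an unseen dip can confound the injury comparison. Agreement between groups doesn't settle the matter, because both may have been hypothermic.

**2. Won't fever from the stroke make up for the lost heat?**

The team cannot count on that. The dip is known in adult male spontaneously hypertensive rats after abdominal surgery without stroke, and nobody should assume that stroke removes it, since that hasn't been established. Some filaments, strains and longer occlusions can produce fever, but rats given warmed recovery after a 90-minute occlusion can stay near normal. The team needs to measure its own stroke animals.

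**3. How should the protocol change?**

The two main changes are to warm the recovery cages and to measure from waking. After the usual warming in surgery, each rat should spend six hours alone in a cage set half over a 37°C mat, free to move to the cooler side. Core temperature can be followed with an implanted logger reading every five minutes for 24 hours, at the cost of implant surgery. Air temperature should be recorded beside the cages.

Beforehand, the team should test four to six rats, including some with stroke, at waking and after 20, 45, 60, 90 and 120 minutes. If any is below about 36°C, they should adjust the warming and test again. If any is above about 38.5°C, they should reduce heating and look for fever. Each new drug, strain or room needs a fresh check. They should claim a benefit at normal temperature only when both groups' absolute readings show it from waking onward.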